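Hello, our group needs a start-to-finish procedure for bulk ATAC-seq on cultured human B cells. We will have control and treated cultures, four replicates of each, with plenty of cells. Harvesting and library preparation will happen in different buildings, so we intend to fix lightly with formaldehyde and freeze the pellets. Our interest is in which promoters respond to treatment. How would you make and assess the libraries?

The choice that matters most is to tagment at 55 °C. In lightly fixed human B cells, this raises transcription start site (TSS) enrichment about 1.5-fold over the usual 37 °C, recovering part of what fixation takes away. Native nuclei respond in the opposite direction and belong at 37 °C.

1. Fix in 1% formaldehyde for 10 minutes at room temperature. Quench with 0.125 M glycine, wash and freeze.
2. Thaw, then lyse for 3 minutes on ice in resuspension buffer containing 0.1% IGEPAL, 0.01% digitonin and 0.1% Tween-20.
3. Wash the nuclei and take about 20,000 in 6.6 µl PBS/0.04% BSA.
4. Add 10 µl 2X Omni or Nextera buffer, 0.2 µl 1% digitonin, 0.2 µl 10% Tween-20, 2 µl water and 1 µl Tn5.
5. **Incubate at 55 °C for 30 minutes.**
6. Reverse crosslinks by adding 60 µl Buffer EB with 0.067% SDS and 1.33 mg/ml proteinase K. Shake at 1,000 rpm for 15 hours at 65 °C.
7. Column-purify and amplify with real-time monitoring, for around 10 cycles.
8. Size-select with 0.4X and then 1.5X AMPure beads, and sequence.
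9. Review TSS enrichment, fraction of reads in peaks and mitochondrial fraction together. Reads in peaks barely change with temperature in fixed nuclei, so that figure alone won't show the benefit.

The hotter reaction shifts coverage slightly from enhancers toward promoters, which fits your question. It also produces more mitochondrial reads. Should those prove excessive, the first thing to try is washing the nuclei between steps 5 and 6, although that remedy is untested.

Put all eight samples through at 55 °C, and book enough sequencing to reach your target depth after mitochondrial reads are removed.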